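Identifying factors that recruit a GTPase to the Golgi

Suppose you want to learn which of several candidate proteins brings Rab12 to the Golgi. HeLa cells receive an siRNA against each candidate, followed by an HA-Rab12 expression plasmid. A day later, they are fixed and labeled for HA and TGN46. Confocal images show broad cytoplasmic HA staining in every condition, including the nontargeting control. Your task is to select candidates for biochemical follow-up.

The control cells show no distinct Golgi signal, so a knockdown has nothing visible to abolish. Overexpressed Rab12 has a soluble population that obscures the bound one, with the tag at either end. Fixation makes this veil permanent. Before judging candidates, repeat the experiment and remove the cytosol while the cells are still unfixed. Dilute digitonin allows this because it attacks the cholesterol-rich plasma membrane and largely spares organelles.

1. Prepare 110 mM potassium acetate, 2 mM magnesium acetate and 20 mM HEPES at pH 7.2, along with a 5× version. Chill both.
2. About a day after transfection, gently rinse the coverslips twice in 1× buffer.
3. Add 1× buffer containing 40 µg/mL digitonin, and hold on ice for 5 minutes.
4. Rinse once in 1×, soak for 5 minutes in 5×, and rinse once more in 1×.
5. Fix for 15 minutes in 4% paraformaldehyde, then wash in PBS.
6. Block for 30 minutes in PBS containing 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine.
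7. Apply HA and TGN46 antibodies, followed by fluorescent secondaries.

Outcomes vary from one laboratory to another, so validate the procedure in control cells first, including unextracted, untransfected and soluble GFP samples. Cytoplasmic GFP should disappear, the Golgi should retain its form, and only transfected cells should stain for HA. Lingering GFP calls for more digitonin or time, whereas detachment or distorted organelles call for less. The high-salt soak is not known to be essential and can strip weakly attached protein, so substitute 1× buffer if Rab12 is lost.

Once controls show clear Golgi labeling, pursue knockdowns that weaken it while preserving TGN46 morphology and total HA-Rab12 expression. This readout covers only extraction-resistant protein. It neither gives the bound fraction in living cells nor rules out other locations.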